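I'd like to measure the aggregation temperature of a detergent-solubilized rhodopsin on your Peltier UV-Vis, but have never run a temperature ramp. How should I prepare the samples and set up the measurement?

Start with about 0.2 mg/mL rhodopsin and follow turbidity at 650 nm from 20 to 85°C at 1°C/min. The usual 340 to 400 nm range is unsuitable because released retinal absorbs there.

- Use 20 mM phosphate or HEPES, pH 7, with 150 mM NaCl and your usual detergent, such as 0.05% DDM. Tris changes pH considerably on heating.
- Keep protein and detergent concentrations identical between samples. Spin concentrators also concentrate micelles, so unconcentrated gel filtration fractions are ideal.
- Degas the buffer and spin samples for 10 minutes at about 16,000 g. Handle visual rhodopsin under dim red light.
- Use a stoppered 1 cm quartz cuvette, filled well above the beam, with a temperature probe in the liquid if available.
- Equilibrate for five minutes, then read every 0.5°C with one to two seconds of averaging.
- Ramp buffer alone too, since some detergents cloud, and run three fresh samples.

Subtract the blank and report the onset and midpoint of the rise, along with the concentrations and ramp rate. Ignore any late fall caused by settling. If the signal is weak, try 0.5 to 1 mg/mL.

If possible, also record the chromophore peak, near 500 nm for bovine rhodopsin, because retinal loss can precede aggregation. Check first at 20°C that repeated readings don't bleach it.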